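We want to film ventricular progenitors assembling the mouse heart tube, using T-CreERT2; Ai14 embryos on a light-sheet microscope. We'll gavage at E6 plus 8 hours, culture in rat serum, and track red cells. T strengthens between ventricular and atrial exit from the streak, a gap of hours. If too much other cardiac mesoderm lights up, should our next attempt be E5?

Best answer: You're asking a slowly fading input to pick out the first of two closely spaced groups, when the second is more responsive. In that arrangement, rising sensitivity can more than offset falling input.

Tamoxifen works for at least a day, so it catches atrial progenitors too. Expect them to be labelled about three times as completely, probably owing to their higher Cre level. Many supposedly ventricular tracks would be atrial. At E5, you'd have only residual drug meeting weak Cre, so label becomes sparse, and nobody has shown that it spares later mesoderm.

Since each cohort's driver level matters as well as dose time, change the driver. Foxa2-CreERT2 induced at E6 plus 21 hours marks about 10% of ventricular myocardium and spares atria. Some hearts will be blank, and you'll need to distinguish labelled outflow, endodermal and axial cells. Let some litters reach E12.5 in utero and score their atria, because a heart tube can't demonstrate atrial exclusion.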